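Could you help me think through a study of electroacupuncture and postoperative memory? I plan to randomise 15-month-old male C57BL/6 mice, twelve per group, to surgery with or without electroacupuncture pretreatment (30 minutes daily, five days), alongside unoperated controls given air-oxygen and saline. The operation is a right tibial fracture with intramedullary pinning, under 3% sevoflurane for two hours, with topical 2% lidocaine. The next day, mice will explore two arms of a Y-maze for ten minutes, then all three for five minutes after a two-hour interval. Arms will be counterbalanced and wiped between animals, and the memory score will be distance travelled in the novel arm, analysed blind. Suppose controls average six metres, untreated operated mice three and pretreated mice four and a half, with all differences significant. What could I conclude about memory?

Distance in the novel arm depends on two things: how strongly a mouse prefers that arm and how far it walks overall. Reading it as memory requires overall walking to be similar between groups.

That is doubtful one day after a tibial fracture. Pinning stabilises the bone, but the limb remains painful and swollen, topical lidocaine will have worn off, and postoperative sickness also suppresses exploration. Electroacupuncture could plausibly ease pain or inflammation, so mobility could produce both the deficit and the apparent rescue. Blinding and counterbalancing would not prevent this.

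The mobility difference needed is quite realistic. If controls walked twelve metres in total, untreated operated mice six and pretreated mice nine, each group would cover exactly half its distance in the novel arm. All three proposed means would follow with identical novelty preference, and a halving of activity so soon after a fracture is credible. Less movement during training could also mean poorer learning of the familiar arms.

A smaller concern is that pretreated mice receive five days of extra handling, and perhaps restraint, which could make them more willing to explore. This probably matters less than the injury, but attributing a benefit to electroacupuncture requires a similarly handled sham group.

These results would show that surgery with anaesthesia reduces novel-arm travel and that pretreatment partly restores it, but they would establish neither memory impairment nor protection. The primary score should instead be the novel arm's share of arm time or entries, compared between groups and against the chance level of about one third. Total distance, speed and training exploration should be reported alongside, with a minimum entry criterion set beforehand. Testing after gait has recovered, with uniform analgesia, would be cleaner still. A preference deficit and rescue among mice with comparable mobility would support a conclusion about memory.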